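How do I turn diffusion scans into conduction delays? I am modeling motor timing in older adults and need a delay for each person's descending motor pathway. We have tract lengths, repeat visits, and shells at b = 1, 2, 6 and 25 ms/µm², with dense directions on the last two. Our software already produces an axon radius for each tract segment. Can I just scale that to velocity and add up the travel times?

The conversion is easy, but first establish whether that radius can be attributed to axons. Glial signal can inflate it, and a radius 20% too large makes velocity 20% too high. Repeat visits would reproduce the error. Your upper shells provide two radius estimates that must coincide if one axonal compartment supplies the signal.

1. Fit each shell with spherical harmonics through order six under a Rician likelihood. Normalize the order-zero and order-two norms by the unweighted signal, giving the spherical mean (SM) and spherical variance (SV).

2. Pool within segments until SNR is around 100, excluding crossings and strong fanning, where SV collapses. Simulate your noise, which can create a false gap.

3. Estimate axonal parallel diffusivity D∥ with the standard model at b ≤ 6.

4. Form y = √b·SM and, separately, y = b^(3/2)·SV/(2bD∥ − 3). For each, r⁴ = ln(y₁/y₂)/(κ₂ − κ₁), where 1 and 2 denote b = 6 and 25. Use κ = 7γ²G²δ/(48D₀), with γ the gyromagnetic ratio, G the gradient strength, δ the pulse length and D₀ ≈ 2.5 µm²/ms. This requires δ ≫ r²/D₀ and negligible extracellular signal.

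5. Test paired differences per segment. For each person's profiles, compute Lin's concordance and its accuracy coefficient (concordance divided by Pearson correlation). You want no offset, and agreement approaching that between visits.

6. Vary D₀ and especially D∥ (roughly 2.0–2.6 µm²/ms), and see whether any gap follows fiber dispersion.

If the radii agree, approximate velocity in m/s as 5.5 × 2r/g, with r in µm and a g-ratio near 0.7, then sum length over velocity. Those delays remain rough, because MR radii favor the largest axons and agreement does not prove specificity.

If a gap persists, report two effective MR radii and treat the delays as exploratory. Choosing SV will not rescue them. It removes somas, yet thick glial processes raise both estimates, generally SM more, although a gap alone cannot prove that glia are responsible.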